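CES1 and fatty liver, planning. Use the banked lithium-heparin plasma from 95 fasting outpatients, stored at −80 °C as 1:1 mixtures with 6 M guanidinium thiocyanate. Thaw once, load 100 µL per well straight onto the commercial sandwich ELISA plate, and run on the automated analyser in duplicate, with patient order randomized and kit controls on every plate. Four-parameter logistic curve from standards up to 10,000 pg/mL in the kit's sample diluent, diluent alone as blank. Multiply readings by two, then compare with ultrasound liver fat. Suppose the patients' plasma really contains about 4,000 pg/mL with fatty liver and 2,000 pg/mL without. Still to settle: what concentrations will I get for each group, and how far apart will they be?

On dilution alone, the wells would contain 2,000 and 1,000 pg/mL, both within the standard range, and doubling would recover 4,000 and 2,000 pg/mL. That calculation requires CES1 to bind as well in the samples as in the kit diluent.

Ordinary plasma components, including heparin, can shift recovery, often by roughly tens of percent. A shared effect of that size would leave the groups clearly separated. The storage additive is far more serious. Mixing 1:1 with 6 M guanidinium thiocyanate leaves 3 M, which goes directly onto the capture antibody. At that concentration, this strong chaotrope unfolds many proteins and disrupts antibody binding. CES1 is likely to lose its conformational epitopes, and the capture antibody will probably bind little even of what remains recognisable. Washing removes the guanidinium before detection, but it also removes the uncaptured CES1.

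The standards, blank and kit controls contain no guanidinium, so they will look normal while the patient wells fail. Duplicates may agree well, and multiplying by two cannot correct for lost binding.

Both groups will therefore most likely read near the blank or below the quantification limit, with little or no measurable separation, instead of differing by 2,000 pg/mL. Any residual numbers would not be valid concentrations, and the absence of a correlation with liver fat would be uninformative. The best remedy is to use untreated plasma aliquots or collect new ones. Before committing the bank, test native plasma with and without the same guanidinium treatment, followed by dilution or buffer exchange, against matrix-matched standards. A further thirtyfold dilution would bring guanidinium to 0.1 M, but would leave only about 67 and 33 pg/mL, possibly below the kit's range, and CES1 may not refold. If recovery fails, targeted peptide mass spectrometry with enough sensitivity is the alternative.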